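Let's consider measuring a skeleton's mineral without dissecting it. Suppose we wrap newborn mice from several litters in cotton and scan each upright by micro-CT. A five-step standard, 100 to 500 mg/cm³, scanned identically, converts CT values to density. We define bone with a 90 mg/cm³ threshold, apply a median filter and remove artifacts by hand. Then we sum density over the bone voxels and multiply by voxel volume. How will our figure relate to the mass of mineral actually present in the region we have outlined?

Let's start with what we are adding up. Each voxel gives us a mineral-equivalent concentration, and concentration times volume is mass. If a voxel is half bone and half soft tissue, it reads at an intermediate value that still represents approximately the mineral it contains. We therefore don't need to resolve every tiny strut for the sum to work.

Could the densest bone run off the CT scale? For clipping to matter, an appreciable share of the mineral would have to sit above the scanner's ceiling. Newborn bone is thin, porous and lightly mineralised, whereas ordinary bone settings accommodate adult cortex at roughly 1,000 mg/cm³ or more. Our top standard of 500 is only the last calibration point, and modest linear extrapolation beyond it is reasonable, particularly with so little beam hardening in a pup. Clipping is unlikely, and we would see it as a pile-up at the histogram's maximum.

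Next we look at the low end. The 90 mg/cm³ threshold excludes faint mineralisation fronts and the blurred fringes of thin bones, and the median filter can erase very fine structures. In a newborn, that could be a noticeable share of whole-body mineral, depending on voxel size. But most of what we lose this way lies outside our outline. Within the retained voxels, we are left with smaller edge errors from blurring and filtering, so this matters mainly if we compare our figure with the ash of a whole pup.

So we should expect our figure to approximate the mineral mass in the outlined region and to scale with it from pup to pup, without compression at the high end. With voxel volume in cm³, we get milligrams, which we report as mineral content equivalent to the standard's material, for bone above 90 mg/cm³.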